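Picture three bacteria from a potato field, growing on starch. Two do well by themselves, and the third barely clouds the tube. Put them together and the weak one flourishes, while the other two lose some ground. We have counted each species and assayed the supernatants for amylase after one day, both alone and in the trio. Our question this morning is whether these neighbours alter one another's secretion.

Most of you will want to work out activity per cell and multiply by the new counts. But accumulated enzyme can hit a ceiling, perhaps because the released sugars repress its production. Multiply up the weak strain and you may predict enzyme it could never make, then call the shortfall inhibition. Scale down a strong strain that is still at its ceiling and you invent stimulation. So we have to measure how activity depends on density.

First, work in rates, because percentages of starch digested do not add. Blend monoculture supernatants and confirm that their rates do add, allowing for dilution. If the enzymes cooperate or destroy each other, stop here.

Second, and this is the heart of it, grow each species alone to many final densities, covering its counts alone and in company. Yes, do the strong growers too. Keep starting starch and harvest time the same.

How do you raise the weak one? Give it graded doses of its partners' spent medium, beginning around 1:40 to 1:10. Remove their enzyme by ultrafiltration, using a 30 kDa cutoff for amylases above 50 kDa, and check that the filtrate is inactive. Both donors should give the same curve. Otherwise, density alone isn't setting output.

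Third, fit V = un/(K + n), where n is density, u is the ceiling and K is the density that gets you halfway. Try a proportional line too, because the evidence for ceilings comes from a few related species.

Fourth, add the curves at the trio's counts and call that P. Add them at the solo counts and call that S, which should match your summed monoculture measurements. Keep that plain sum in view. It may predict just as well, and it is enough if everyone stays at their ceiling.

Finally, take the observed activity, O. Report P − S for population change and O − P for apparent secretion change, each with fitting and counting errors. Give both, since they can cancel. And be careful about saying "regulation", because your calibration mistakes also end up in that second term.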